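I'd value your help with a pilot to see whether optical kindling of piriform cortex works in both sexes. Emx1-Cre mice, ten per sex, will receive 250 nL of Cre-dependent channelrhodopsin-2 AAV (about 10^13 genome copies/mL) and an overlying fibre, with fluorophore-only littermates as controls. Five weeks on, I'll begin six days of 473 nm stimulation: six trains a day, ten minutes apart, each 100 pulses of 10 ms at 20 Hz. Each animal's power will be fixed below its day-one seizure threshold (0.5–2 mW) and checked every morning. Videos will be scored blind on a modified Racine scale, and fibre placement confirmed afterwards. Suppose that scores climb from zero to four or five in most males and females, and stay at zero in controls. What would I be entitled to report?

Your comparison of day six with day one assumes that the same light delivers the same drive. Morning power checks cover the light, but the fluorophore controls cannot cancel any rise in channelrhodopsin, so I would consider whether accumulating opsin could mimic kindling. By five weeks, AAV expression is usually at or near its plateau, and six more days should add little. A small rise might tip an animal sitting just below threshold into a mild seizure, but it is a poor explanation for a progression from zero to generalised seizures in most animals of both sexes.

Heating and tissue damage are also unlikely explanations. Each train lasts five seconds at a 20% duty cycle, averaging at most 0.4 mW, and your controls remain at zero with light and a fibre.

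You could report that repeated, initially subconvulsive optical stimulation of piriform excitatory neurons produces progressive behavioural kindling in both male and female mice. Give the proportion reaching stage four or five and the number of trains needed for each sex. Ten per sex would not establish that the sexes kindle equally fast. Claims of lasting susceptibility would need a later rechallenge, and claims about electrographic or spontaneous seizures would need recordings.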